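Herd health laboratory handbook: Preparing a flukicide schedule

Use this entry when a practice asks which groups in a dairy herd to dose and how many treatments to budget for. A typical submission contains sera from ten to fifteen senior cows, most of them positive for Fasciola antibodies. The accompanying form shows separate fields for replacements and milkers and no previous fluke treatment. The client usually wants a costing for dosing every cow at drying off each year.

Establish where infection is acquired before costing annual dosing. Flukes surviving from the rearing period can apparently hold many untreated cows above the assay cutoff for years, so a mostly positive submission does not demonstrate ongoing adult exposure.

1. Obtain lifetime grazing and dosing records for each cohort, including dry periods. Any untreated exposure could explain today's result. The familiar loss of antibodies in about six months applies after effective treatment.

2. Request pre-turnout sera from animals starting their second grazing season, first-lactation cows and the oldest cows. The younger groups reveal what replacements carry into the herd.

3. Report S/P%, calculated as the sample's corrected optical density divided by that of the positive control, multiplied by 100. A bare "positive" conceals the difference between fading and strong responses.

4. Test cow faeces for coproantigen or eggs. These show living flukes, although they cannot show when the flukes arrived.

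5. Graph the results by age. Provisionally record persistence if antibodies are low to moderate and declining, with few or no eggs. Record suspected reinfection if old cows have consistently high values, strong coproantigen and several shedders among them. This guidance comes from a handful of temperate herds and has no validated numerical boundary.

6. Check the interpretation in seronegative animals grazing the milkers' fields, excluding other exposures. Rebleed at housing and collect faeces in winter or spring. Antibodies take two to four weeks to appear, coproantigen six to eight, and eggs longer. An empty snail search is no substitute, particularly in dry weather.

7. Draft the schedule with the prescribing vet. Where only replacements acquire infection, direct recurring treatment and grazing changes at them. Where adults seroconvert, budget for cows as well, observing milk withdrawal requirements.

8. Review bulk milk antibody trends, and repeat step 6 after unusually wet years, since negative findings cover only the seasons observed.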